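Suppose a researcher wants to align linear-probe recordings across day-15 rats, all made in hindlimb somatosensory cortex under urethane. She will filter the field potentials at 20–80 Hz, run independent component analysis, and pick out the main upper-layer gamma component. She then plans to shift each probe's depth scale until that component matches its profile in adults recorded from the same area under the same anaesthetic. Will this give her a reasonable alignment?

**When does an adult landmark mislead in these pups?**

It misleads when it is the delta reversal, which lies in layers II–III in adults but hundreds of micrometres deeper, in IV–V, at two weeks.

**Does her landmark share that problem?**

No. She is using the main upper-layer gamma component, whose depth profile is almost identical at the two ages. That makes it a reasonable guide.

**How should she proceed?**

She should plot the component's weights against depth for each pup and align them to the adult profile as planned, with no age offset.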